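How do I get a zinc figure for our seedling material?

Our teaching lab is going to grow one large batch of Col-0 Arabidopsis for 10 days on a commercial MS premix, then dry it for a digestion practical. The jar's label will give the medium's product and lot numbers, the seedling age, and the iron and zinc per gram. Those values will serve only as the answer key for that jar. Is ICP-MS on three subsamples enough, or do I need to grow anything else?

Best answer: That is enough, and you needn't grow anything else.

The make-up of a premix matters when someone wants to draw conclusions beyond it, such as calling a mutant generally short of zinc. Commercial MS can contain citrate, which lowers iron in 10-day Arabidopsis and can bring out a zinc difference between genotypes. Your figures will describe just one jar, grown on a named product to a stated age. Whatever the medium does to those seedlings is properly part of the value you want.

Give the harvest four rinses in distilled water and dry it for three days at 75°C. Grind it with metal-free equipment and mix well so that everyone gets equivalent material. Weigh three subsamples, digest them alongside your usual blanks and run the ICP-MS.

For each metal, multiply the blank-corrected reading in µg/L by the digest volume in litres and any dilution factor, then divide by the dry mass in grams. Put the mean and standard deviation in µg/g on the label, and use them as your key.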